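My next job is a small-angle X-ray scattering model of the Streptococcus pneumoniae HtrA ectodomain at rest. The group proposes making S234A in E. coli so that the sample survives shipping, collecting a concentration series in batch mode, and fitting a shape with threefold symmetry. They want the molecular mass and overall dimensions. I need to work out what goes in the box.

Above all, I must pack active wild type and measure it beside the mutant. The wild-type ectodomain is monomeric in solution, but S234A comes out of purification as hexamer plus monomer before any substrate is added. Batch scattering averages over everything present and favors heavy particles, so that mixture could give an intermediate mass that I might happily accept as a trimer.

The wild type is only weakly active in vitro and can be purified as it is. I'll confirm its activity and check it on a gel before and after the trip. Both proteins will be dialyzed against the same buffer and measured at the same concentrations. I'll also ask for an in-line sizing column, with equal loads, so that each peak gets its own curve and mass.

Nobody has pinned down why the mutant assembles, but I can choose the reference without knowing that. I'll drop the threefold constraint, build the resting model from the wild-type curves, and describe it as a model of the soluble construct.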